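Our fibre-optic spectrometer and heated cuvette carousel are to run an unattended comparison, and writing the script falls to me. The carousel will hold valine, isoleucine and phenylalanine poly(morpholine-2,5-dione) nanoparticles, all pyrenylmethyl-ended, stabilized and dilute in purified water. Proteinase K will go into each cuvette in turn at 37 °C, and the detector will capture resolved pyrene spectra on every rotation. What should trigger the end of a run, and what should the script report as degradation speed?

I should have the script report the time from each enzyme addition to that cuvette's highest smoothed ratio, and keep acquiring well beyond it. The ratio will be 387 nm over 376 nm, with excitation at 339 nm.

A trigger set for a drop below baseline would miss the reaction. These particles begin near water's value of 0.6, gain around 0.06 to 0.08, and then lose some of that gain. Stopping at zero slope is also wrong, because dynamic light scattering (DLS) retains about a third of its count rate at that moment. I'll allow for maxima at roughly one to ten hours, with closely spaced early spectra, and leave out any "percent degraded" column.

Before automating, I want baselines repeatable to about 0.01. I also need triplicates with and without 2 mM NaOH, measured on this spectrometer and by DLS before and after 24 hours at 37 °C. Only for phenylalanine is that response already known.

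If treated cuvettes climb and lose counts while untreated ones hold, I'll sort by peak time, shortest being fastest. Equal drift or no shift means I use DLS instead.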